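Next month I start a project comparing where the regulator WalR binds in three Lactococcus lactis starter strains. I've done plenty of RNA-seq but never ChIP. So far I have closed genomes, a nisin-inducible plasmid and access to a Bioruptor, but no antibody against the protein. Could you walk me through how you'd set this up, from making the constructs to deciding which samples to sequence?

I'd put a 3xFLAG tag on walR at its native locus, using pCS1966 or pG+host, because overexpression fills weak sites and confounds strain comparisons. Try both termini with a short flexible linker in your most transformable strain, and check growth, morphology and western signal. The nisin plasmid is handy for testing tags and as a fallback, but it needs nisRK, so check your genomes for those and for nisin production. If you use it, titrate about 0.1 to 1 ng/ml, then run every strain at a low dose and one about fourfold higher. Extra induction may recover sites where WalR is weakly phosphorylated but raise background in other strains.

Grow 50 ml in GM17 at 30°C to an OD600 of 0.5, fix with 1% formaldehyde for 20 minutes, and quench with glycine. Lyse with lysozyme or bead beating, since the Bioruptor alone opens lactococci poorly. Test 10 to 30 cycles of 30 seconds on and off, aiming for 200 to 500 bp. Save 5% as input and immunoprecipitate overnight with about 5 µg of anti-FLAG and protein G beads.

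Pilot by qPCR at a few candidate cell wall hydrolase promoters and two negative regions, looking for at least fivefold enrichment. If the targets are uncertain, sequence one tagged and untagged pair first. Also run cold, unboiled extracts on Phos-tag gels with a heated control, since phosphorylation differences can hide sites in any strain despite equal protein. Regulators vary in this, so check whether enrichment tracks phosphorylation.

Then sequence three biological replicates with inputs, plus one untagged IP, per strain. That makes 21 libraries at 5 to 10 million reads each (with the plasmid, double that and add uninduced controls). Process all three strains in every batch, map each to its own genome, and save unfixed cells for matched RNA-seq. Before calling anything strain-specific, compare enrichment site by site alongside phosphorylation, separating promoter from non-promoter peaks.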